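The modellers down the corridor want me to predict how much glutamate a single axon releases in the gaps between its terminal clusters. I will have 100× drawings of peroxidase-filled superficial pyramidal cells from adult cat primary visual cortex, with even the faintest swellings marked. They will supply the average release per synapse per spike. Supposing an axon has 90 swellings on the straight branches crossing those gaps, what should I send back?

Multiplying by 90 would roughly double the answer. Nearly all cluster boutons on these axons are synaptic, but only about half the linking swellings are. The rest have mitochondria and no vesicles to release. I'll tally clusters apart, at about one synapse per bouton, and weight the linking count by 0.4 to 1. If the model's conclusion turns within that span, I'll get the fraction by serial electron microscopy, expecting about half. What I send now is their release value multiplied by 36 to 90 synapses.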